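How can several checks pass and all be wrong? I have been reading about mouse gene targeting, which can accidentally leave a normal copy beside the mutant one. In heterozygotes, both Southern blots and sequencing overlook it, because the other chromosome supplies normal sequence anyway.

Ancestral protein reconstruction has a similar trap. With few sequences, independent later gains of an amino acid can be mistaken for one early change. Alternative reconstructions from that alignment inherit the gap in sampling. In both cases, the confirmation is blind wherever the original test was.

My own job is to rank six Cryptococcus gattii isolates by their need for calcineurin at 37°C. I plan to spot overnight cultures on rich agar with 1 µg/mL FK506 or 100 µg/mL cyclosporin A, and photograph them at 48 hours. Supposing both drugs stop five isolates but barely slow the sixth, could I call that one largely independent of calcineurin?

My two tests have a requirement in common, and if it goes unmet they will mislead me together. Each drug must accumulate inside the cell and find enough of its binding protein. Like the blot and the sequencing, they differ in detail, but one fault could defeat both. The five sensitive isolates would vouch for my stocks without showing what happens inside the sixth. I would probably underestimate its dependence, although uptake, efflux and partner abundance are all untested explanations.

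So I could claim only drug tolerance, and should expect deletion to hurt more. I will obtain two independent catalytic-subunit deletions per background and spot fivefold dilutions at 24°C and 37°C. An untreated mutant growing worse than its treated parent would suggest incomplete inhibition. Even a mutant's advantage on agar can vanish in broth, so I will rank the isolates only after triplicate shaken growth curves at both temperatures, run for up to 96 hours.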